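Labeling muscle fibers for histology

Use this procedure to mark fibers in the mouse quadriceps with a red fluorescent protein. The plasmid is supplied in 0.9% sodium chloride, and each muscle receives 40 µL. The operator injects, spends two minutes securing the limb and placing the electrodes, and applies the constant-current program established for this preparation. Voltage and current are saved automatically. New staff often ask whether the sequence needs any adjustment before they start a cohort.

Keep the usual sequence. A short pause becomes costly when DNA is given in a nonionic carrier such as sucrose, which briefly lowers muscle conductance and so raises the field at fixed current. That benefit fades within minutes. This plasmid is in saline, which produces no conductance drop, so there is no such benefit to lose.

1. Confirm the carrier on the tube label, because the current setting belongs to that formulation.
2. Inject the anesthetized mouse and look for backflow, since escaped fluid reduces the dose.
3. Take the normal two minutes to secure the limb and seat the electrodes. Consistent placement and handling keep animals comparable.
4. Run the established program. Saline tends to raise conductance above that of uninjected muscle, but settings worked out with saline already allow for this.
5. Check that the requested current was delivered, and compare I/V with earlier saline injections. A large departure can reveal poor contact or altered spacing.
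6. Collect tissue on the scheduled day, so that all fibers have equal time to express the label.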